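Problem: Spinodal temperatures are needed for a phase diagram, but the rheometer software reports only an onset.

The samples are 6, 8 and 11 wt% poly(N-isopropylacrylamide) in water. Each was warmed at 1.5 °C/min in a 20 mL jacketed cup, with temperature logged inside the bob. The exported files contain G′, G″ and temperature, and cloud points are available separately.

The sensor sits in the bob, which receives its heat through the sample. It may therefore trail the liquid and pull the whole diagram toward low temperatures. This cause is plausible but unproven, and findings differ among laboratories, so compare the display with an immersed thermocouple.

Fix the temperature axis first. Ramp fresh loadings at several rates from 0.2 to 2 °C/min and plot the G′ onset against rate. Note which way it drifts, and keep only runs on the flat, slow end. Fast runs may also hide the G″ minimum needed below.

Do not enter the software's onset as the spinodal. It can reflect pre-gel association several degrees earlier, ahead of both gelling and clouding.

Next, locate gelation by finding where isothermal sweeps give a frequency-independent tan δ. Provided this precedes clouding, plot [G″²/(G′T)]^(2/3) against 1/T in kelvin, and fit only the last straight stretch between the gel and cloud points. Extrapolate to zero and invert that value of 1/T. This spinodal estimate should lie near the local G″ minimum.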